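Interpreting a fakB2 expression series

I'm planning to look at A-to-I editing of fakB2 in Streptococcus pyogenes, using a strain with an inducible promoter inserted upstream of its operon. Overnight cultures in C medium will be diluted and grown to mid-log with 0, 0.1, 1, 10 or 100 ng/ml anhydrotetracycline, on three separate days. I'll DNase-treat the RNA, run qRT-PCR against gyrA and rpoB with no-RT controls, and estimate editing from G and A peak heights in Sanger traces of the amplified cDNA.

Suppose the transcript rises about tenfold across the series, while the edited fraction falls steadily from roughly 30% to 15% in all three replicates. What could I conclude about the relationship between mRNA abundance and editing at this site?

The inducer and transcript abundance rise together, so anhydrotetracycline could in principle affect editing independently, for instance by slowing translation and changing mRNA lifetime. To explain the result, it would have to halve editing and act progressively across the lower doses too. Yet even 100 ng/ml is only about 0.2 µM, and this derivative binds TetR very tightly while inhibiting ribosomes poorly. An effect that large is unlikely, particularly if growth is unchanged. Treating the parental strain with the top dose would be a simple confirmation.

Measurement bias is also an unlikely explanation. Sanger peak heights are approximate, but 30% and 15% are distinguishable in the same sequence context. Residual genomic DNA is covered by the no-RT controls and would dilute editing most at low expression, opposite to the observed trend.

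The supported conclusion is that raising expression of this operon lowers the fraction of fakB2 transcripts edited. The dependence is modest: tenfold more mRNA at half the edited fraction means about fivefold more edited transcripts. Editing therefore increases less than proportionally with substrate and has not reached a fixed ceiling. Partly limiting deaminase capacity would fit, although the series does not distinguish this from a shorter transcript lifetime at high expression.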